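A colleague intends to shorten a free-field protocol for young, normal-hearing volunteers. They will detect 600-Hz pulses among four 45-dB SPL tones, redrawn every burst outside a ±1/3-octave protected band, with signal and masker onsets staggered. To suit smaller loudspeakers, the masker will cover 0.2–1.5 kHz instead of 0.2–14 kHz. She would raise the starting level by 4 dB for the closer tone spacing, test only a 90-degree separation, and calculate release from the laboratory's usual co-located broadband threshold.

The plan needs a new baseline and much more headroom. Her 4 dB is correct as density arithmetic, but thresholds average about 20 dB higher with this narrower range, so her staircases could start below threshold.

The borrowed baseline is the larger problem. With a low-frequency signal and staggered onsets, wide separation gives about 30 dB of release from a narrow masker, against a few decibels from a broadband one. Subtracting her separated threshold from the broadband reference could conceal much of that benefit.

The reason for the rise is unknown, and listeners, practice and tone density could all contribute. She should first interleave quiet, broadband, narrow and density-matched broadband conditions in a few volunteers with co-located sources, accounting for the matched masker's higher total level. The allowance should go only if the gap vanishes without matching.

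I recommend approval with three changes: allow 20 dB, and possibly more when co-located; interleave any ranges being compared in the same people; and calculate release as co-located minus separated threshold within each range.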